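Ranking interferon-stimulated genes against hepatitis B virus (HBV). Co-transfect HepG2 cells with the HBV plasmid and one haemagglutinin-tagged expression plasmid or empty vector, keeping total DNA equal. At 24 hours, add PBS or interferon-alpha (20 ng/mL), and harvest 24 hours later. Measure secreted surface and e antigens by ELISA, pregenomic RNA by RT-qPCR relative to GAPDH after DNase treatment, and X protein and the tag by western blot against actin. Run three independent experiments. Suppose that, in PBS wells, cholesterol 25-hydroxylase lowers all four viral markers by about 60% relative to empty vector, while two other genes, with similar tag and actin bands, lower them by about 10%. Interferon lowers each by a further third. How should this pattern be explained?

Cholesterol 25-hydroxylase is the strongest inhibitor of HBV gene expression among the three genes, and it works without added interferon. It leaves about 40% of the empty-vector signal, compared with about 90% for the other two, whose effects may lie within experimental variation. Interferon lowers these values to roughly 27% and 60%, respectively.

Since all four markers fall together, it is natural to ask whether the cells are simply damaged. A general loss of cells would lower the secreted antigens, but it would not lower pregenomic RNA relative to GAPDH or X protein relative to actin. Selective loss of transfected cells could do that, but more than half would have to disappear, taking the co-transfected tagged protein with them. The similar tag bands argue against this. Transfection stress and total DNA are shared with the controls, and the two weak genes show that expressing a tagged protein has little effect in itself. Interferon-alpha at this dose for 24 hours is not expected to kill many HepG2 cells, and the ranking is already clear in the PBS wells. Cell damage is therefore an unlikely explanation.

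The matching falls in RNA and protein point to reduced viral transcription or RNA stability, with less antigen and X protein made as a consequence. A block confined to secretion would not lower the RNA. The enzyme's product, 25-hydroxycholesterol, can inhibit the entry of enveloped viruses, but that cannot explain this result, because transfection bypasses entry and ordinary HepG2 cells lack the receptor needed for reinfection.

Interferon removes the same fraction in each background, as expected if the many genes it induces act largely independently of the one being overexpressed. Cholesterol 25-hydroxylase should be ranked first and taken forward as an inhibitor acting at or before the accumulation of viral RNA.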